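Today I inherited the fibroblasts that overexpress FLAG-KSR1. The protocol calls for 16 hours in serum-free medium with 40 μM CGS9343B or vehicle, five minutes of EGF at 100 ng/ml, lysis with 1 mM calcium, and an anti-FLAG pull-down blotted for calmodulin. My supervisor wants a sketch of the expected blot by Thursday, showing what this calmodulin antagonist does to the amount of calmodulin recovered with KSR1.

Every dish gets five minutes of EGF, which is long enough to strip calmodulin from KSR1. My vehicle lane should therefore be nearly empty. CGS9343B blocks that release without altering binding in starved cells, so I will draw the drug lane darker, near the resting level. Going by the word "antagonist" would have given me the picture backward. The contrast can outlast the pull-down even with calcium present.

To make this interpretable, I will confirm the loss with a short drug-free EGF time course, then add unstimulated dishes to both arms and do three separate runs. With calmodulin/FLAG scaled to 1 in starved vehicle cells, I expect EGF to change the ratio by roughly −1 with vehicle and roughly 0 with drug. EGTA stays out of the washes, since it would abolish binding everywhere.

I should also check EGF receptor phosphorylation, cell survival, protein levels and resting MEK and ERK binding. Even then, I cannot claim direct stabilization. The evidence is limited to one compound and one overexpressing line, so an unrelated antagonist and endogenous KSR1 come next.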